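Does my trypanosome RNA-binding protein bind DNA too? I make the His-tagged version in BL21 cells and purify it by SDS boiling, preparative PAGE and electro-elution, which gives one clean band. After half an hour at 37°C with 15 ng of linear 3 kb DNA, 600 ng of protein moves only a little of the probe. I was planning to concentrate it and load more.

First find out whether E. coli RNA is blocking it, as RNA can persist through all three purification steps and would be concentrated too. Run parallel titrations of RNase A/T1-pretreated and mock-treated protein. Add probe-free lanes for both, plus an RNase-and-DNA lane to catch shifts from the enzyme itself. Stronger binding after digestion points to masking. Continued weakness counts only if the protein is still dissolved and both a nucleic acid gel and A260/280 after cleanup show the RNA gone. Should digestion fail either test, try anion exchange, or wash with urea on a column and refold.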